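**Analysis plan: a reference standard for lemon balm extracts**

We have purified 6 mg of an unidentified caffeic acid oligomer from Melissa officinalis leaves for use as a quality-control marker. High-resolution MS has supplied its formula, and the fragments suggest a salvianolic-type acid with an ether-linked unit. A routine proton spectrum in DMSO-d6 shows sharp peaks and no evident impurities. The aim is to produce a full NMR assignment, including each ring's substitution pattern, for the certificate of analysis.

Before assigning any ring, we will add a few microlitres of D2O to the existing tube, reacquire, and count all C–H signals, including broad ones that newly appear. In this family, aromatic and oxymethine signals can be too broad to see in an otherwise sharp DMSO-d6 spectrum. The initial count is thus a minimum, and accepting it could put an extra substituent on the certificate.

Both spectra will be integrated against a sharp one-proton peak. We will calculate missing H as formula H minus observed C–H minus exchangeable H, without assigning the remainder to hydroxyls by default.

Because carbons can also disappear, a blank in room-temperature HSQC will not establish absence. Remaining gaps will prompt HSQC and HMBC at about 328 K, followed by methanol-d4 or acetone-d6 if needed. These conditions rest on few compounds and will be adjusted by comparing our spectra.

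Units will then be connected by HMBC, supplemented by NOESY across the ether. Approval requires a balanced formula and a partner for every coupling.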